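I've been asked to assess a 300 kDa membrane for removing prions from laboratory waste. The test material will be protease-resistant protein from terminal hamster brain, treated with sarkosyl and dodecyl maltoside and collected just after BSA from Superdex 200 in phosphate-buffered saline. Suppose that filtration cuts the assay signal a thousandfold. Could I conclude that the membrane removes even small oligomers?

My only reason for calling this material small would be its late arrival from a column, run without the agents that dispersed it. But a particle can be late because it explores the pores or because it spends time stuck to them. Arrival alone can't tell me which.

These prions probably attach to the matrix and come away when the trailing micelles arrive, which is near BSA. Terminal brain mostly yields multimers of hundreds of kilodaltons to megadaltons, so I might be giving the membrane an easy test. I would then credit it with catching small oligomers, such as can predominate early in infection, when it had hardly encountered any.

Could light scattering reassure me? No, the micelles could supply nearly all of that signal. Nor would retention itself prove the size, since membranes adsorb protein too.

Laboratories don't all find this anomaly, so I need to measure our own fraction away from the column. I'll run it and the column load on sucrose velocity gradients, beside monomer and size standards. I'll match sample density to the top layer so that nothing reaggregates at an interface, and put detergent in one gradient. Real small oligomers should remain near the top. If most material sediments fast, I'll report removal of large multimers, give the sedimentation bound, and state that small-oligomer removal remains untested.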